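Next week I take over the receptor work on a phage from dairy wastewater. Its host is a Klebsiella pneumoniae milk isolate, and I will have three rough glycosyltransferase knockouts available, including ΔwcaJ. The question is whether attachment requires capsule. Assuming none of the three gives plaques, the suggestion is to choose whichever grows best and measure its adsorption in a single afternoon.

If I pick just one, the pick could determine my answer. Rough, plaque-resistant mutants of K7 aren't interchangeable: given an hour, ΔwcaJ adsorbs most of phage GH-K3, ΔGT-1 about half, and ΔGT-2 hardly any. The first two keep very large polysaccharide, though its part in binding hasn't been demonstrated. Experience elsewhere is mixed, so I'll check all three of ours.

I need cells at 2 × 10⁹ CFU/ml, a hundredfold fewer phage, a 37°C bath and a blank without bacteria. I'll titre supernatants at 10 minutes and again at 60, since stopping early understates slow binding. The share bound is one minus the ratio of sample to blank. The parent must be sampled within the latent period.

Then I'll extract 10⁹ CFU of each binder with hot water-phenol, clear out protein, nucleic acid and lipopolysaccharide, and compare sizes with the parent on an alcian blue gel.

An hour at background supports capsule dependence. If a knockout binds and keeps large polymer, I'll try a capsule-specific depolymerase before proposing another receptor.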